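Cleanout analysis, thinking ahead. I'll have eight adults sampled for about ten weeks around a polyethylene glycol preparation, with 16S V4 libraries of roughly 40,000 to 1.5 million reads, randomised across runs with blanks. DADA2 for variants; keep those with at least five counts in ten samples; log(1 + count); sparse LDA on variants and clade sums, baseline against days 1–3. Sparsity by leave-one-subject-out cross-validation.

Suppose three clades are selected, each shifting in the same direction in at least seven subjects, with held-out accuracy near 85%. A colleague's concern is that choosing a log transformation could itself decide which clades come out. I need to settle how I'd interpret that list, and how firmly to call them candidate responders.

Starting in the gut, the purge removes much of the biomass, and stool samples only what is shed. Extraction and PCR then favour some organisms, though largely consistently within a person. Sequencing discards total abundance, so a clade can rise merely by being depleted less. Your blanks should expose contamination of dilute samples, while the prevalence filter leaves rare, transient responders behind.

Logging retains differences in depth, which span nearly fortyfold. If unrelated to sampling day, these mostly add noise and would hardly produce consistent shifts with 85% held-out accuracy. They would mislead if cleanout libraries were systematically smaller or larger, so compare depths and confirm the shifts after normalisation.

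The log itself emphasises fold changes, and sparse LDA may swap correlated or nested clades under another scale. However, it preserves the ordering of each feature's counts, and the pseudocount matters mainly near zero. It is much likelier to change a borderline selection than to invent shifts shared by seven people.

I would call the three clades candidate responders in relative abundance, with reasonable confidence, subject to that depth check. Treat them as representatives of the response, since the list is neither unique nor exhaustive. Report their selection frequency across folds, and note that 85% is somewhat optimistic if those folds also chose the sparsity.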